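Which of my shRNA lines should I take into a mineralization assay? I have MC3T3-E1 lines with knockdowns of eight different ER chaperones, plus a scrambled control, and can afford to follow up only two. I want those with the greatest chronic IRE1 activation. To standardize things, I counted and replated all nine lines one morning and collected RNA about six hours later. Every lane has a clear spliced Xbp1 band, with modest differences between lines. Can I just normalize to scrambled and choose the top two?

I would not choose from these samples. You want to rank chronic activity, but you harvested at the height of a temporary response to passaging. Healthy MC3T3-E1 cells splice a substantial share of their Xbp1 after replating, with a maximum near 6 hours and a return to rest by 24 hours.

Normalizing to scrambled cannot repair this. The response tracks attachment and spreading, so a knockdown that slows spreading might fall in your ranking even if its resting activity is high. The raised background could also conceal weak activation. Subtraction is unsafe too, since the two sources of splicing need not add near saturation.

Rebuild the ranking as follows.

1. Plate all nine lines at least 24 hours before collection or any treatment. The parental line doubles about daily, so seed sparsely enough to avoid confluence.
2. Give every line the same surface and the same interval since plating, and write both down. Replacing trypsin with EDTA is no substitute for the wait.
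3. Harvest the lines together. Include recovered scrambled cells given 2 mM DTT for 6 hours as a positive control, with matching vehicle wells.
4. Run RT-PCR across the 26-nucleotide intron and compute S/(S + U) from the spliced and unspliced band intensities. List each fraction, including scrambled, next to the fold changes.
5. Check each line against its own subconfluent culture left untouched for about 48 hours. If the newer plating shows more splicing, extend the recovery for all lines.
6. Pick the two lines whose settled fractions are consistently highest across independent platings.

The knockdowns may not recover on the parental schedule. If one spreads unusually, follow untreated cells at 3, 6, 9 and 24 hours and at your planned harvest time, in three independent experiments. Look for a sustained return to its undisturbed level, since a low early value may just come before the peak.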